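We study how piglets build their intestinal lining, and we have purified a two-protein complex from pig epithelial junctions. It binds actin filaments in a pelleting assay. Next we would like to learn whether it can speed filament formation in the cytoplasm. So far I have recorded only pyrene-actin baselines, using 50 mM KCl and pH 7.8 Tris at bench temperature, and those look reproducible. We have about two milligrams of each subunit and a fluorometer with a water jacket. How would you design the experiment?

Most people would keep that bench recipe and add KCl until it looked physiological. Doing so can make a working complex appear inert, because it screens electrostatic binding without supplying the warmth and lower pH that help actin assemble in the animal. Move all three together.

First, make your main buffer with 100 mM KCl, 1 mM MgCl₂, 0.2 mM EGTA, 0.2 mM ATP and 1 mM DTT, for use at pH 7.0 and pig body temperature, about 39 °C. Its ionic strength is roughly 110 mM, calculated as ½Σcz² from each ion's concentration c and charge z.

Second, titrate the buffer at 39 °C, ideally using MOPS. Tris adjusted on the bench would fall by about half a pH unit. Warm the mixture beforehand and put a probe in the cuvette.

Third, redo your baselines with 1.5–2.5 µM actin. Expect faster spontaneous assembly, and dilute the actin if the lag disappears.

Fourth, test each subunit separately and both together, titrating one at low micromolar concentrations. Divide each steepest slope by that of an otherwise identical actin-only reaction.

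Fifth, run the same set at 25 mM KCl, pH 7.8 and 20 °C. Activity only there indicates a functional complex that is sensitive to the conditions. If both sets are negative, examine the preparation and its activation state before concluding anything. Seeds cannot replace this control, as they test only the actin.

Sixth, follow a positive warm result by raising KCl toward 150 mM with everything else fixed.

Finally, count filaments by TIRF microscopy to establish nucleation, and measure elongation from about 100 pM spectrin-actin seeds to detect capping, which can tolerate more salt. Include profilin before claiming relevance to the gut.

The basis for this plan is narrow, coming from activated talin and vinculin mutants, with temperature and pH effects unseparated and activity above 100 mM KCl unestablished. Your paired conditions will show how your own complex responds.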